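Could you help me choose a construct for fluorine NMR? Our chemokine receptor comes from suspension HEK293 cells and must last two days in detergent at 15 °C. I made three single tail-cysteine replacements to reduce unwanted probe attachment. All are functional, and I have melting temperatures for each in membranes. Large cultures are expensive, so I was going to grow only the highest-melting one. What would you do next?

Purify all three and wild type at small scale in your NMR detergent before choosing. Your favorite might lack a palmitate whose importance appears only after extraction, while your worst might then rival wild type. Such reversals are thinly documented, so test your own receptor. Match ligand and cholesteryl hemisuccinate, heat near 40 °C, and rank by retained activity, A(t)/A(0), after subtracting background. Identify the acylated cysteine directly by tandem mass spectrometry without reducing agents, and favor keeping it. Finally, confirm that the winner survives two days at 15 °C.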